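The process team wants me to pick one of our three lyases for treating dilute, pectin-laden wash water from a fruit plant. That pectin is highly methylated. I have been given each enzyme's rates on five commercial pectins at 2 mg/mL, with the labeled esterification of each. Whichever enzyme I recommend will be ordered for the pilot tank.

Ordinarily I would pick whichever is fastest on the most esterified product, but that might select an enzyme that merely likes short chains. Size sometimes predicts activity better than methylation. I will check each candidate by measuring the pectins' methylation and size-exclusion profiles, then comparing products of matching length.

Also, 2 mg/mL may conceal large Km differences, since methylation often changes Vmax much less. The winner could lose in dilute water. I will fit v = Vmax·S/(Km + S) over 0.01–2 mg/mL on matched pectins, then rank the enzymes at the plant's methylation level and concentration.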